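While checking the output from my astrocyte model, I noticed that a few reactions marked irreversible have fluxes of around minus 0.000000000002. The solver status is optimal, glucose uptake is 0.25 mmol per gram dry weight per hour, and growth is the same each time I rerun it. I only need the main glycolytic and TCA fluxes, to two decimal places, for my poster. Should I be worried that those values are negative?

No, those values are zero for all practical purposes. Solvers use finite precision and accept tiny violations of the bounds, typically up to between a billionth and a millionth of a flux unit. Yours are well inside that tolerance and about eleven orders of magnitude below your glucose uptake, so nothing is really running backwards.

Leave the model as it is and report the fluxes to two decimal places. In the exported results, set anything with an absolute value below 0.000001 to zero before rounding, so that "-0.00" doesn't turn up on your poster.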